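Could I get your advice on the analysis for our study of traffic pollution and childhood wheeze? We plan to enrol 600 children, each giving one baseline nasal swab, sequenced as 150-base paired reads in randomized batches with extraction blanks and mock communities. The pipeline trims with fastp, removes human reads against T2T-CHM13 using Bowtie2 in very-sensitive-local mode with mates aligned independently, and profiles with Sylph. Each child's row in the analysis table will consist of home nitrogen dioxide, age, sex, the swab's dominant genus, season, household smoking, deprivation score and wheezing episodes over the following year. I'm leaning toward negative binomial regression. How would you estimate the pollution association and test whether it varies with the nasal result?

Negative binomial regression suits these data, because wheezing episodes will probably cluster in a minority of children. Many zeros would not by themselves call for a zero-inflated model.

Nasal swabs carry far more human DNA than blanks or typical mock communities, so those controls would not reveal human reads being mistaken for microbes. However, sensitive local alignment of each mate against a complete reference, followed by Sylph's genome-level matching, makes a spurious dominant genus unlikely. Your blanks address reagent contamination, and randomization should keep batch from tracking pollution. I see no reason to alter the pipeline.

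Children in more polluted homes will differ in other ways, though smoking and deprivation cover two of the main ones. Some residual confounding remains possible. The nasal result also varies with age and season, both of which you record. It might itself be influenced by pollution, so adjusting for it could remove part of the overall association. Your likeliest limitation is precision, since 600 children divided among several genera will probably reveal only fairly large differences in slope.

I would go ahead with your model, regressing episode count on continuous nitrogen dioxide, age, sex, season, smoking and deprivation, and reporting the rate ratio per 10 µg/m³ with its 95% confidence interval. Then add dominant genus, with rare genera pooled before you look at outcomes, and compare that model with one that also includes the nitrogen dioxide by genus interaction, using a single likelihood ratio test on the same children. Report each genus's pollution rate ratio and interval whatever the result. The joint test tells you whether there is evidence that the ratios differ, and the intervals show how much variation remains plausible.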